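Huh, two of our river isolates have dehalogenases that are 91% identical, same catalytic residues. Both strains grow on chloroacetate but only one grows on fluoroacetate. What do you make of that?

My best bet is that the enzymes really differ in their ability to defluorinate. At 91% identity they have roughly 20 to 30 differences, and a few around the halide pocket or in flexible regions can be enough, because removing fluoride takes more precise positioning than removing chloride. Growth is an indirect readout, though, so I would consider these explanations in order:

1. Only one enzyme handles fluoroacetate well. In haloacid dehalogenases this depends partly on residues outside the active site, so close relatives with matching catalytic residues can differ. The difference should then persist with purified proteins.
2. The grower has a second dehalogenase that does the work, possibly on a plasmid. Neither of your two enzymes need be active on fluoroacetate.
3. The other strain is poisoned. Fluoroacetate is converted to fluorocitrate, which blocks aconitase, so a capable enzyme may not be enough.
4. Fluoroacetate fails to induce the gene or enter the cells in that strain.

Both substrates yield glycolate, so downstream metabolism is unlikely to be the problem.

The quickest test is to grow both strains on chloroacetate and assay their lysates with 5 to 10 mM of each substrate at 30 °C, measuring halide release over a few hours and overnight. Use a chloride-free buffer near pH 8 and boiled lysate blanks, and handle fluoroacetate as acutely toxic.

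If only the grower's lysate releases fluoride, express both genes in E. coli and compare their fluoroacetate to chloroacetate rate ratios, which cancels out expression differences. Should those differ, swap segments and then individual residues, including the termini, which are easily overlooked. If yours are haloacid dehalogenases with differences in the last 40 or so residues, start there, because this flexible tail can influence defluorination. It may not be decisive in your pair, so swap it in both directions to check. If neither recombinant enzyme defluorinates, search the grower's genome for another dehalogenase.

If both lysates release fluoride, grow the negative strain on succinate with and without fluoroacetate. Inhibition points to toxicity. Otherwise, test washed cells grown on chloroacetate, where fluoride release suggests that induction was the obstacle and no release suggests poor uptake.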